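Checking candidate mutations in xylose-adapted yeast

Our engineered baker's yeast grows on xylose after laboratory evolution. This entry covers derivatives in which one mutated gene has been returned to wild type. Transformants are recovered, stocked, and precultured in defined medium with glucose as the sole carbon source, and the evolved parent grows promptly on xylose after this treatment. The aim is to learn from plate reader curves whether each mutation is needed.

1. Start the usual glucose precultures from separate verified colonies, including the parent. A starter needs redesigning when it contains the test substrate, which can enrich mutants that have regained the trait before measurement begins. These cells first meet xylose in the assay, so no change is called for.
2. Wash and transfer to xylose, because leftover glucose would support growth. Include glucose wells to confirm viability.
3. Read the individual curves as usual. Viable derivatives that stay flat beside a growing parent indicate that the mutation is needed.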